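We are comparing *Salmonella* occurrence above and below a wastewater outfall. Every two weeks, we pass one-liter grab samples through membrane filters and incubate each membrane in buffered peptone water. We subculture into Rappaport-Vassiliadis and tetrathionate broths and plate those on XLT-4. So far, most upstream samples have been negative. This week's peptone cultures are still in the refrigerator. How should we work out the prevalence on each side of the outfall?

Start with those refrigerated cultures, because your negatives are not yet settled. Both selective broths can lose waterborne *Salmonella* that is still culturable in the peptone. Collecting cells on a membrane leaves them facing those same broths.

Under BSL-2 conditions, streak each saved culture straight onto XLT-4. Incubate at 37°C and inspect after one and two days. Purify up to three suspect colonies and confirm them by agglutination or PCR. From now on, make this plate on the day you subculture, to avoid storage losses. Continue both broths, since the plate is not known to replace them.

For each side, divide the filters confirmed positive by any route by the filters tested. A filter is "not detected" only if its direct plate and both broths are negative. Report earlier rounds separately, since adding a route can itself raise prevalence.

Support for this comes from limited work with swabs, and competitors may overgrow plates from plain peptone at 37°C. Check your own gain by tallying, by site and month, the share of positives that both broths missed.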